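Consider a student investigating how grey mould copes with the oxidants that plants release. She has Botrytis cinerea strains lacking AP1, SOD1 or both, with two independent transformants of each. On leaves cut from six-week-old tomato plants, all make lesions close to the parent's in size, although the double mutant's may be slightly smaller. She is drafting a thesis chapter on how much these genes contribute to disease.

Her measurements cannot yet support a general conclusion. Detached tomato leaves can mask most of the defect in such mutants. Even loss of AP1, once considered harmless, can reduce virulence on several hosts. No single replacement host suffices, because Arabidopsis may miss the ap1 defect while distinguishing the double mutant from sod1.

She should first verify normal unstressed germination and growth, and agreement between transformants. Her central experiment is then a simultaneous comparison of every strain on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis. It needs three runs, each with five plants per host and at least three inoculations per plant and strain.

The inoculum contains 100,000 conidia/mL, left ungerminated because a few hours of germination increases oxidant tolerance. For tomato and bean, she applies 20 µL drops in Gamborg's B5 with 25 mM glucose. For Arabidopsis, she raises glucose to 50 mM and adds 0.3% agar. For N. benthamiana, she lays water-agar plugs carrying spores over 10 µL of the bean medium.

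After 48–60 hours she records the proportion of inoculations that formed lesions and calculates

relative size = (infected area − droplet area) / parent's mean corrected area,

within each host and run. Her model includes strain, host and strain × host, and accounts for run and plant. A supported interaction means that effects must be reported host by host.

To connect a defect with plant oxidants, she compares normal Arabidopsis with a line impaired in activating the oxidase RBOHD, which avoids the knockout's growth and hormone changes. Because the parent benefits slightly too, she estimates

R = (mutant/parent on impaired plants) / (mutant/parent on normal plants).

A confidence interval above one supports preferential rescue, which is usually partial.

Any claim of dispensability must name the assays. The evidence behind this choice of hosts is narrow and confounds species with detachment and inoculation format. Comparing attached and cut leaves of one species would help her separate them.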